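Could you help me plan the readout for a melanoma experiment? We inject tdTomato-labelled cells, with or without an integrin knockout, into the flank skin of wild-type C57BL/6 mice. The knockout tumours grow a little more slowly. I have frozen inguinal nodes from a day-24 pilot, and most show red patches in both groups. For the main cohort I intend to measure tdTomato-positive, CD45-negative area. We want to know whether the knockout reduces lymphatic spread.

Stain for CD21/35 and IgD, and exclude follicular dendritic cell (FDC) signal before measuring anything. In immunocompetent mice, FDCs can retain tumour-derived tdTomato whether or not cancer cells arrive. They are CD45-negative, so your rule would count them and make the groups look alike.

1. Collect at matched primary size, recording weight and days since injection. Day 24 confounds slower growth with reduced spread.
2. Cryosection fixed nodes at three or more separated levels.
3. Image native tdTomato with DAPI, CD21/35 and IgD. Discard reticular signal following CD21/35-bright networks within the IgD-outlined follicles.
4. Stain adjacent sections for CD169 and LYVE-1 to identify macrophages and lymphatics, and discard puncta inside macrophages.
5. Working blinded, accept only intact, nucleated, reporter-filled cells lacking these markers. Use confocal stacks near follicles.
6. Classify each mouse by a preset cutoff. Burden is 100 × summed confirmed tumour area / summed node area.

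The evidence comes from one mammary model, so check your melanoma pilot first by measuring how much red area follows CD21/35.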